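Can a test be identical for every sample and still mislead? Probiotic E. coli are screened for safety by seeing whether blood serum kills them. A strain that dies after growing in rich broth can multiply in that serum after growing in glucose minimal medium. Nobody knows why, but broth alone can overstate its safety.

Cancer researchers meet something similar. B16F10 mouse melanoma cells that have become crowded turn black and form fewer or smaller tumours when injected, despite high viability. They have probably shifted toward a slower-growing state. In both cases, a result credited to the cells' identity partly reflects their recent living conditions.

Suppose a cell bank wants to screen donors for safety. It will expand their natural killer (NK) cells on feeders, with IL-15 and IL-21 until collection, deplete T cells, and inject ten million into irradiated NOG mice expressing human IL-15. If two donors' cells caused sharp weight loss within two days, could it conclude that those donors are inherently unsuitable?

Every sample enters this test directly from strong stimulation, and physiological states outlast their causes. The cytokine medium occupies the place of the broth or crowded dish, and the mouse supplies the test. The direction has to be learned separately: these cells can cause acute, donor-dependent weight loss, probably because they are still activated. The bank might reject donors whose cells would be tolerated if prepared differently.

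Washing the cells and withholding every cytokine for the last two to four days can prevent the loss without reducing engraftment. Laboratories report mixed results, so the bank should compare each donor's cells with and without a two-day rest. Radiation aggravates the loss, so it should start this strain at 0.9 Gy, four days before transfer, include irradiation-only controls, and weigh all mice daily.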